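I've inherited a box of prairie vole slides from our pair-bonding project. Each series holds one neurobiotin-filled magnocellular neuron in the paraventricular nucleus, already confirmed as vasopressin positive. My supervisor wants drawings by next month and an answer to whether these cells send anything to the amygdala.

If I follow only the pituitary-bound axon, I could wrongly answer no. In rats, these cells can issue several axon-like processes from the soma and proximal dendrites. That evidence is slim and voles may differ, so I'll check by following every process all the way before deciding what it is. I need separate columns for independent origins, collaterals and doubtful beaded twigs. A fiber fading at the internal capsule or another myelinated tract might resurface, so I'll look farther along and in the amygdala itself, calling any bridged connection inferred.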